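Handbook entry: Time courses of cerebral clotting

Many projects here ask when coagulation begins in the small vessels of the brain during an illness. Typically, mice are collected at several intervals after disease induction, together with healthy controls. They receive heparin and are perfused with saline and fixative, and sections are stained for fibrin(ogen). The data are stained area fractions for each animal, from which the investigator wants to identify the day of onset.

Taking the first significantly raised day as onset will probably date clotting too late. Early coagula move and dissolve, and flushing keeps only firmly lodged material. Perfused controls cannot expose that loss.

1. Image living diseased and control mice early, without heparin. This step matters most, since flushing can remove coagula and heparin suppresses their formation.
2. To make coagula visible, give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours beforehand. Outline vessels with 2% Evans blue (4 mL/kg intraperitoneally).
3. Thin the skull with pauses and irrigation to prevent heat injury.
4. Take two-photon stacks at four to six sites, adding 15–45-minute recordings because events are brief.
5. Count bright moving aggregates and stationary occlusions separately. Note dark segments without flow, which may hide unlabelled clots.
6. Perfuse and stain the same brains. Washout is likely but has not been tested directly, so check whether sections lack what you saw alive.
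7. Report first coagula and first perfusion-resistant deposits as separate dates. Live imaging dates only superficial cortex, so deeper regions still need sections.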